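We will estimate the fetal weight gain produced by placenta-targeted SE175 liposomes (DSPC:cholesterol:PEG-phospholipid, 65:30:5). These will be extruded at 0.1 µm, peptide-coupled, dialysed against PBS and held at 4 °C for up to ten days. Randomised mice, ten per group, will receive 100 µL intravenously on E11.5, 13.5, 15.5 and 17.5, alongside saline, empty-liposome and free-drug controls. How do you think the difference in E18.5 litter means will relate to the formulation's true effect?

I first wonder whether the last injection contains the same particles as the first. Aggregation or fusion would send more material to liver and spleen and less to placenta, shrinking the effect. But DSPC has a transition temperature near 55 °C, so these cholesterol-containing bilayers are rigid at 4 °C, and 5% PEG-lipid keeps their surfaces apart. Surface peptide could add some stickiness, yet a substantial fraction would need to clump to change delivery appreciably. Over ten days in PBS, I think that unlikely.

Could the drug escape or degrade in the meantime? A cold, tightly packed, saturated bilayer favours retention, and refrigeration near neutral pH slows hydrolysis. Some loss is possible, but I see no particular reason to expect most of the dose to disappear. Comparing size and encapsulated drug on the first and last days would document both points.

I also consider accelerated clearance after repeated PEG exposure. Anti-PEG IgM takes several days to rise, so it could trim the later doses in this six-day course. That would be part of how the regimen really performs, though, and would not make the comparison misleading.

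I therefore expect the difference in E18.5 litter means to be a fair estimate of the formulation's true effect on this schedule, with no substantial systematic shift. The saline comparison gives the total effect, empty liposomes isolate the contribution of the cargo, and free drug shows what packaging and targeting add. With ten litters per group, sampling variation, including litter size, should outweigh storage effects.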